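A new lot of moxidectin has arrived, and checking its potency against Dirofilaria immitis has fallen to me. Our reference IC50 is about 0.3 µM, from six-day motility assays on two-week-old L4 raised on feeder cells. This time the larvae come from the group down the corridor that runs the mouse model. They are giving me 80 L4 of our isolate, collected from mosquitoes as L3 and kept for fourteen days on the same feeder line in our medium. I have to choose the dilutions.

Does the change of supplier call for a different range? It would if these larvae had developed inside mice. Host-reared L4 are larger and can be far less sensitive than their stunted cultured counterparts, and I would then go two to three logs above the cultured IC50, solubility permitting. But these went straight from mosquitoes to feeder cells, just like the larvae behind our reference value. Age, isolate and medium also match, so I will centre the series on 0.3 µM as usual.

For both the old and new lots, I will run vehicle plus 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, with equal solvent throughout. Five larvae per condition uses all 80.

On day six I will score the percentage immotile and fit bottom + (top − bottom) × C/(IC50 + C), where C is concentration, checking that each curve passes through 50%. Then I can compare the lots directly, remembering that so few larvae will reveal only a large difference in potency.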